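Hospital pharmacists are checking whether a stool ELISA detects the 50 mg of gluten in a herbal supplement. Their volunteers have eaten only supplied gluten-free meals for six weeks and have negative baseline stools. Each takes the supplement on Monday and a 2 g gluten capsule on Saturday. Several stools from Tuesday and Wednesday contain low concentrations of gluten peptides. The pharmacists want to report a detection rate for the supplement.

**1. When is a positive after negative stools hard to attribute?**

It is ambiguous when an earlier gram dose could still be emerging. Its peptides can reappear after a week or more, at levels resembling a fresh small dose.

**2. Could that explain these positives?**

No. Ordinary eating ended six weeks earlier, and the capsule came after these stools were collected.

**3. What should the pharmacists report?**

They should credit the supplement, dividing the number of volunteers positive within its provisional window of 0.5–3 days by the number sampled then.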